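This entry covers timing blood collection to assess the liver toxicity of intravenous Δ24 oncolytic adenoviruses in mice. A single bleed can make a toxic vector look safe. In previously unexposed female BALB/c mice given 7 × 10^8 infectious units of Δ24 Ad5-RGD, Ad5/3 or Ad5/35, enzymes rise at 12 hours but can be normal by the 48–72 hour expression peak, so a late bleed can miss the rise entirely.

An early bleed alone misses late injury. In immunodeficient NSG mice, a Δ24 vector also lacking E1B19k, E3gp19k and CAR binding can raise transaminases over 200-fold at 48 hours, requiring euthanasia. Wild-type and hTERT-driven viruses also cause late rises in C57BL/6 mice.

The early rise probably comes partly from capsids killing Kupffer cells, the liver's macrophages, although ALT can rise with almost no such killing. The late rise in C57BL/6 mice depends on viral gene expression in the liver, and suppressing that expression reduces or prevents it.

Bleed every group, including vehicle controls, at both about 12 and 48–72 hours. One workable panel is ALT, AST and LDH. ALT alone may not separate vectors at 12 hours, and normal LDH does not exclude Kupffer cell death. To assess Kupffer cell loss directly, one option is flow cytometry at 12 hours. Record physical particles alongside infectious units, since equal infectious doses can carry different capsid loads. Watch for transient lethargy, prostration and bluish extremities 10–30 minutes after injection, and keep monitoring through 72 hours.

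Results on late injury differ between labs, so check the pattern with your own vector, dose and strain. With humane endpoints set beforehand, compare ALT and AST against vehicle at both times in a small first cohort. If the late values are raised, add histology and closer monitoring, or lower the dose.

The early rise holds for Ad5-RGD, Ad5/3 and Ad5/35 capsids under the BALB/c conditions above, though 12 hours is not necessarily its peak. Prior exposure changes it: a second Ad5-RGD dose after 3 or 14 days does not raise transaminases at 12 hours. With other doses or strains, males or tumour-bearing mice, take both bleeds anyway. Human adenoviruses replicate poorly in mice, so normal late enzymes do not establish safety in patients.

A single time is adequate for ranking vectors once you know that they raise enzymes only early. In that case, compare them at 12 hours and keep the late bleed for safety. By default, bleed at both times.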